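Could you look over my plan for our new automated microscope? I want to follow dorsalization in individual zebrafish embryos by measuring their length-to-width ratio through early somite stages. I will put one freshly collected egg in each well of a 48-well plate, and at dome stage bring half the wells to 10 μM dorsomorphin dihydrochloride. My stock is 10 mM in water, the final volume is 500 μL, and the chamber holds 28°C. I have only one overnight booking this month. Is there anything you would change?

Remove the chorions from both treated and control embryos before they meet the drug. Whole eggs are easier to load, but 10 μM of this water-dissolved salt from late blastula is reported to dorsalize them much more weakly than naked embryos. A well is no different from a dish in this respect, and you could spend your booking filming nearly normal development.

1. Coat the wells and handling dishes thinly with 1% agarose in E3, because bare embryos stick to plastic.
2. Mix 5 μL of stock per 5 mL of E3, and make control medium with water. Pre-equilibrate each well with its own solution, since agarose can noticeably dilute such a small volume. Replace the solution before loading.
3. Around 3 hours after fertilization, put the eggs, including plenty of spares, in 0.5 mg/mL pronase. Swirl gently and stop as soon as the first chorions collapse.
4. Rinse three times with E3, never letting the embryos touch air.
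5. Between 4 and 4.3 hours, load undamaged embryos with a wide, fire-polished glass pipette. Pass them through a dish of their assigned solution first so that carryover does not lower the dose.
6. Record at 28°C with the lamp off between frames, and compare shape at matching morphological stages.
7. Keep some embryos until one day to check for tail defects.

Expect moderate dorsalization, which should appear as elongation at early somite stages. If it is faint, check the first frames for retained chorions before considering a higher concentration, which carries more risk of off-target effects.

This advice rests on an unquantified observation from one laboratory, and restricted drug access is only the probable explanation. If you would like to use whole eggs in future, give some wells to intact siblings with drug and with water. You can then compare how often and how severely each of the four groups is dorsalized.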